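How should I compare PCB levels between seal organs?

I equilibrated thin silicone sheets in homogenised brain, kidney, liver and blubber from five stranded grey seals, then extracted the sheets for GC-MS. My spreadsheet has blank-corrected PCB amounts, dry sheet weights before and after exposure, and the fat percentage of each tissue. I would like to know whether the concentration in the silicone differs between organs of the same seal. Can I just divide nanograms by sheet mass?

That overestimates it, because silicone absorbs lipid, which brings extra PCBs into your extract. Uptake differs between organs by twofold or more and does not follow fat percentage. Expect roughly 0.3% weight gain in brain but 0.6% in the leaner kidney. Evidence for those figures is thin, so rely on your own weighings.

For every sheet, calculate f = (final mass − m)/m, where m is its initial mass. Then use C = A/[m(1 + Kf)], where A is the PCB amount and K is the congener's lipid/silicone partition coefficient, roughly 23 if unknown.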